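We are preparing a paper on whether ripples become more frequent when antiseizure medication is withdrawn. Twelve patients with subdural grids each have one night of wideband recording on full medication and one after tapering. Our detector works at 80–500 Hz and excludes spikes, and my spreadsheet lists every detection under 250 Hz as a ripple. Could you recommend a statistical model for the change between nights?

Rebuild the counts before modeling them. Brief gamma bursts can trip your detector, so a medication effect on gamma could masquerade as a ripple effect.

1. Deal with line noise, then remeasure every event's spectral peak on the unfiltered recording, searching 60–500 Hz.
2. Move peaks below 80 Hz into a gamma column. Perhaps a fifth will move, but this is poorly established, so check each night.
3. Fit separate negative binomial mixed models for ripples and gamma, with medication as predictor, patient as random effect, and log analyzed time as offset.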